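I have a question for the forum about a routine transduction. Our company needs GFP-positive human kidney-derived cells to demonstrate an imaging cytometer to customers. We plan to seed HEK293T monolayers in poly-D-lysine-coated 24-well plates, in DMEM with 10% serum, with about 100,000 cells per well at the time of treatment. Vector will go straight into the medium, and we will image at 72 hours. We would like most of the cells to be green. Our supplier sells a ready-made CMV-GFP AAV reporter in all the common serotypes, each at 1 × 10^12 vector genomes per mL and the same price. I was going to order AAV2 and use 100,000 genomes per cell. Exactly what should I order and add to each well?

Your dose works out to 100,000 cells × 100,000 genomes per cell, or 10^10 genomes per well. At 10^12 genomes per mL, that is 0.01 mL, or 10 µL of stock.

The first thing that could go wrong is the serotype, since several that perform well in animals transduce cultured cells poorly. AAV2, however, attaches to heparan sulfate, which HEK293T cells display, and it enters these cells efficiently. With price and titer equal, nothing favors switching. CMV is also a very strong promoter in this line.

Next is timing. A single-stranded AAV genome must become double-stranded before it is expressed, which can be slow. HEK293T cells carry adenoviral E1 functions and are very permissive, so 72 hours is sufficient without helper virus or a self-complementary vector. Division will dilute the mostly episomal genomes, but that matters over repeated passages much more than over three days at this dose.

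Genome counts also overstate the number of infectious particles, often greatly, but 100,000 per cell leaves a generous allowance for that. Ordinary 10% serum does not prevent AAV2 transduction, and the poly-D-lysine is mostly helpful here because it holds these loosely attached cells in place. In 0.5 mL of medium, 10 µL is about 2% of the volume, too little for the storage buffer to be a concern.

Finally, the cells will probably be near confluence when you image them. That could make outlining individual cells less tidy, but it will not stop them being green.

Order the AAV2 CMV-GFP as you planned, and add 10 µL of stock to each well of about 100,000 cells in 0.5 mL of complete DMEM. Rock the plate to mix, leave the vector on, and image at 72 hours. I am highly confident that most of the cells will be GFP-positive.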